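Whatever travels with a sample can hinder the reaction used on it. When the protease Alcalase digests citrated blood plasma, small solutes, possibly salts, depress the measured cleavage even in dilute runs. Dialysing them away restores it. Any crude material can thus perform worse than its content of target would suggest.

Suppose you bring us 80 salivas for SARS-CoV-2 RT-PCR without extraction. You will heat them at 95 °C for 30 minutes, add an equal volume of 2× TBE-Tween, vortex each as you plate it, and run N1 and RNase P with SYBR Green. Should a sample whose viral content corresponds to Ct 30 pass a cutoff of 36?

Here too, unpurified material meets an enzyme, so its other ingredients may slow the reaction. Saliva corresponds to the plasma, and its particulates probably to the solutes. Your sample could read beyond 36 and be called negative. Unlike solutes, however, particles sink, so you need no dialysis.

Vortexing just before transfer can raise Ct values. Finish mixing when you add buffer, stand the tubes upright for at least five minutes, and take 5 µL of supernatant into 15 µL of master mix. Laboratories differ on the benefit, so first compare mixed and settled portions of individually spiked negative salivas. Even after settling, some samples lose viral signal while RNase P amplifies normally. Send doubtful negatives for extraction.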